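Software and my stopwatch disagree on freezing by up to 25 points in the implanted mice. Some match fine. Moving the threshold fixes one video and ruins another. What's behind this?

My best bet is that the software counts cable or headmount movement as mouse movement, which no single threshold can separate. Watch a few disputed bouts with the motion overlay on.

1. If it misses freezing while the tether sways or the implant glints or blinks, mask the cable area, diffuse the lighting and cover any LED.
2. If errors follow a chamber or day, match lighting, lock exposure and focus, and recalibrate each setup.
3. If it misses brief bouts or counts tiny pauses, match its minimum duration to yours, usually 1 to 2 seconds.

Have a blinded colleague score the worst videos to check your stopwatch too. If masking can't rescue existing recordings, track the body with DeepLabCut or score everything by hand, using one method across groups. If a mouse props a heavy headmount on the floor or wall, even hand scoring may not separate rest from freezing, so report that time separately and lighten the load.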